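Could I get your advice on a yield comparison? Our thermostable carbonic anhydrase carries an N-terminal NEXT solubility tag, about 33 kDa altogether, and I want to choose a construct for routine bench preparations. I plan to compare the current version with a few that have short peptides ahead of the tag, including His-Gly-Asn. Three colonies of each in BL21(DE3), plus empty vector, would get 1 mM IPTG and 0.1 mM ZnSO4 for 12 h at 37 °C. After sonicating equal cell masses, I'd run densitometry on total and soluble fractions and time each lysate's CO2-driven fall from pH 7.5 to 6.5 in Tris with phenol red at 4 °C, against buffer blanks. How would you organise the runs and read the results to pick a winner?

What you need is the most soluble, active enzyme per litre, so record each culture's harvest density before equalising cell masses. I'd run three blocks, each with one colony of every construct plus empty vector, induced at the same OD and sonicated identically. Load matched total and soluble fractions, with a dilution series of the current construct on each gel to keep the 33 kDa band within the linear range.

Could His-Gly-Asn change activity per molecule and make the lysate assay misreport yield? It would have to disturb folding or the active site, and these three residues sit at the far end of a flexible tag, away from the catalytic domain, so that is unlikely. Your gels also measure the amount independently of activity. A short leader is much more likely to change translation, and hence how much enzyme you get.

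For the assay, keep everything cold, use fresh CO2-saturated water, and time each lysate about three times in shuffled order with blanks interspersed. Calculate units as (blank time − sample time)/sample time, diluting until units scale with lysate added. Subtract the empty-vector background and treat colonies as your replicates.

The total band tells you expression, soluble over total tells you solubility, and activity should track the soluble band. Pick the construct with the highest soluble activity per litre across the three blocks, and keep the current one if the gain falls within colony-to-colony scatter.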